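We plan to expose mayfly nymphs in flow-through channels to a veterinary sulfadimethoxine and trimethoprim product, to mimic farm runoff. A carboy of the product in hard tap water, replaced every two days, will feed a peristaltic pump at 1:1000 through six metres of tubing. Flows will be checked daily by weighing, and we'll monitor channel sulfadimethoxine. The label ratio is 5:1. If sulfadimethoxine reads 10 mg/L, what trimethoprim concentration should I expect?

Pump drift is the standard worry with peristaltic tubing, but daily weighing will catch it.

Your prediction rests on something else, namely that a mixture keeps its proportions through a long wait at high concentration and a trip down a tube. Each compound has its own solubility. If one settles out or is retained on the way, the other can still read perfectly, so a good reading certifies only the compound measured.

The label gives 2 mg/L, which implies 2 g/L of trimethoprim in your carboy. At that stock strength in lamb drinking systems, delivery can be about 5% of target while sulfadimethoxine is close to full strength, even with organic diluent and nothing visible in the fresh stock. Precipitation is the likely explanation. I can't transfer that figure to your rig, but I suspect you will get well under 2 mg/L. If so, healthy nymphs would seem to tolerate an exposure that they never had.

The only dependable number will come from assaying trimethoprim itself, alongside sulfadimethoxine, in the water around the animals. Before adding nymphs, run a full two-day cycle with your own water at working temperature. Sample the carboy and several channels at about 1, 4, 8 and 12 hours and just before replacement, and divide each result by its target. If trimethoprim alone stays low, comparing carboy with channels should show where it goes. Then try a more dilute carboy pumped faster, assay again, and keep measuring both drugs during the exposure.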